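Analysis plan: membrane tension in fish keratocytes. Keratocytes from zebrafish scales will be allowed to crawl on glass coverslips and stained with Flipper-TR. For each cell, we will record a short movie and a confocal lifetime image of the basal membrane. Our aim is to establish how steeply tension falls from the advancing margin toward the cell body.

We will exclude the outer 2–3 µm, adjusting this cutoff to where the pooled rear profile flattens. On glass, even retracting margins read high, probably because the section includes unadhered membrane, whose lifetime is about 0.25 ns longer. A margin-minus-body difference would count that rim as a gradient.

From the cutoff to about 10 µm inward, we will fit each front profile to τ(d) = a − G·d, with d the distance from the edge, and report G in ns/µm. Rear slopes should be near zero. Thin lamellipodia may still mix both membranes, so G remains approximate.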